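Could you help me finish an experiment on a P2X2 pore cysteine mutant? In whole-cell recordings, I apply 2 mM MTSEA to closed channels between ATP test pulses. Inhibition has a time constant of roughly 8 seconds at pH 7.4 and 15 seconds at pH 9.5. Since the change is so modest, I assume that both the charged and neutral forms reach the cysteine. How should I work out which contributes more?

Dilute the reagent before concluding that both contribute. Your reading assumes that rate is proportional to active concentration. At 2 mM, however, modification may be near its maximal rate, perhaps because bound MTSEA must wait for the cysteine to become exposed. The charged form alone could then give just twofold slowing for a tenfold drop, and the additional thiolate at high pH would barely help.

Here is what I would do.

1. Record with 2 and 0.1 mM at both pH values. If twentyfold dilution at fixed pH slows modification far less than twentyfold, you have evidence of saturation independent of pH effects on the chemistry. Follow each condition for four to five time constants, or longer if the current is still falling.

2. Put cysteine in the pipette to capture reagent that crosses the membrane. Interleave MTSEA-free sweeps to correct rundown, and deliver ATP after washout so that reversible block is excluded.

3. Measure each finished solution's pH. Multiply total MTSEA by 1/(1 + 10^(pH − 8.5)) to get the charged concentration, and treat the remainder as neutral. Your present solutions contain about 1.85 and 0.18 mM charged reagent.

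4. For each form, plot τ against 1/C and fit τ = τmin × (1 + K/C) without forcing the line through zero. The intercept is the floor, τmin. Dividing the slope by it gives K, the concentration for half the maximal rate.

5. Prefer the form that brings all four conditions onto one rising line. Check their ordering too, because the most dilute point can carry the fit.

A negligible intercept would justify ordinary proportional scaling. If neither form fits, look into cysteine ionization, MTSEA hydrolysis and pH-dependent gating. Support for this kind of saturation is narrow and the conformational explanation is unproven, so let your own dilutions decide.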